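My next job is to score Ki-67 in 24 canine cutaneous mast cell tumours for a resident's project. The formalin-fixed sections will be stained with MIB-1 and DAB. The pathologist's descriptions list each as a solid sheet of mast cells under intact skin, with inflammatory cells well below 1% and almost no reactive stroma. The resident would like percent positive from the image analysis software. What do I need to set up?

The software will count anything with a brown nucleus, so I should think about what is in the tissue. That becomes a problem when a tumour holds many inflammatory or reactive cells. Granulocytes can pick up weak staining and some stromal cells label, which can push up both percentage and density.

These 24 have almost none of either. There is next to nothing to add false positives, or to dilute the denominator, so the brown nuclei within the tumour will be essentially all mast cells. Counting every one is the right measurement. Keeping only the darkest would throw away paler tumour cells that really are cycling, and a second stain to identify mast cells would gain me nothing. None of these cases needs a warning about inflammation.

I will draw around each tumour as usual, keeping adnexa and larger vessels outside the outline. Then I will run standard positive detection, including weak, moderate and strong nuclei, and send the resident 100 × positive nuclei ÷ total nuclei for all 24.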